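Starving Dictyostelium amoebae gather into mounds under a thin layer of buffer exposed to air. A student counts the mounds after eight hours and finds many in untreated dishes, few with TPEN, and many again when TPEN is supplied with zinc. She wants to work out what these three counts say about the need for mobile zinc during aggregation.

Each count reflects whatever the chelator removed. TPEN's log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cells hold Cu(I) tightly, so little would transfer by simple exchange. Oxygen, however, turns TPEN-bound Cu(I) into Cu(II), continually pulling the exchange forward. The TPEN dish can therefore lose both metals.

Now add zinc. Protons and zinc compete with Cu(I), so near neutral pH its apparent affinity is:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is −log of free molar zinc. At pH 7 and 1 nM free zinc, log K′ is about 10.2, roughly a millionfold loss. Slow zinc release hinders capture further. Thus a zinc requirement and a copper requirement predict the same three counts.

Separating them takes a treatment that removes copper alone. Alongside vehicle and TPEN, run membrane-permeant, Cu(I)-selective PSP-2 and PSP-2 loaded with equimolar Cu(I), at nontoxic doses. Inhibition by PSP-2 that disappears on loading implicates copper. Inhibition by TPEN alone, with copper depletion by PSP-2 confirmed, favours zinc without excluding iron or manganese.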